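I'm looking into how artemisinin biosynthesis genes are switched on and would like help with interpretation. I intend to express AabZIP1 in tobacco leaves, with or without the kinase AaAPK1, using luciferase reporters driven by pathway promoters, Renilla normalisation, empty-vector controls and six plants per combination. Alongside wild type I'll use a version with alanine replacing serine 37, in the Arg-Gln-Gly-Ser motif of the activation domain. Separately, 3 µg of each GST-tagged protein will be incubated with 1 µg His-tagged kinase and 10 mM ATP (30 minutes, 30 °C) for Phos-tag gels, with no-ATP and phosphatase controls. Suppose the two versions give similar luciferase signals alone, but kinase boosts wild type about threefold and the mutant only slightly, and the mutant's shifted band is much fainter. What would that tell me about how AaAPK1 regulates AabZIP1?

It would indicate that AaAPK1 directly phosphorylates AabZIP1, mainly at serine 37, and that this enhances activation of the pathway promoters.

Similar activity without kinase suggests that the mutant is expressed, folded and able to bind DNA. Could it simply have stopped binding AaAPK1? That would require one hydroxyl group to be essential for docking, which is unlikely, since recognition depends mainly on surrounding residues and other contacts. Serine 37 also occupies the acceptor position of a classic Arg-X-X-Ser motif, so losing the phosphorylation site readily explains both results. The faint remaining shift, if ATP-dependent and phosphatase-sensitive, points to minor additional sites, which could account for the slight residual boost.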